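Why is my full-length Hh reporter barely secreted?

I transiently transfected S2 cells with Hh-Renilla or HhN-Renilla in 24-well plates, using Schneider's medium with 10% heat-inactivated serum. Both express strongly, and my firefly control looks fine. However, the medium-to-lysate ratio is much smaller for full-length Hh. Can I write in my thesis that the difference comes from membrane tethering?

Best answer: Not yet, because much of your reporter may never have acquired its tether. Hh needs cholesterol to cleave itself, S2 cells cannot synthesise it, and even 10% serum can leave precursor stuck in the endoplasmic reticulum. Add water-dispersible cholesterol at the supplier's 1× strength to both sets of wells once transfection finishes, or earlier for a short experiment, and maintain it through induction. Compare lysate blots and secretion ratios with unsupplemented wells. More cleavage and release of Hh, without more HhN release, indicates that a cholesterol shortage widened your gap.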